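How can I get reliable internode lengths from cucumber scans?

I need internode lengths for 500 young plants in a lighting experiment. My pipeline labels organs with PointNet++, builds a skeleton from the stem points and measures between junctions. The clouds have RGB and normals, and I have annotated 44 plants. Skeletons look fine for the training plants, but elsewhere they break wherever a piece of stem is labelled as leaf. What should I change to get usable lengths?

Fix the stem labels first, because bridging skeleton gaps means guessing where the junctions were. Your network is probably memorising its few training plants. Try coordinate jitter strong enough to wreck their appearance. Scanner-sized noise may change nothing, while noise around 4-11% of plant height can lift stem F1 by roughly 0.15.

Reserve validation and test plants, normalise heights to one and calculate normals. On each training load, replace every coordinate x with x + σz, drawing each z independently from a standard normal distribution, without clipping. Don't alter RGB, normals, labels or evaluation clouds.

Compare σ = 0, 0.02, 0.04, 0.08 and 0.12 by validation stem F1 across several seeds. Continue upwards until it levels off, and pick from that flat region. Support for this is thin, and it could backfire if you drop colour and normals or recompute normals from the noisy points.

Finally, build skeletons from the clean coordinates at their original scale. Check both stem F1 and ruler-measured internodes on your test plants before processing all 500.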